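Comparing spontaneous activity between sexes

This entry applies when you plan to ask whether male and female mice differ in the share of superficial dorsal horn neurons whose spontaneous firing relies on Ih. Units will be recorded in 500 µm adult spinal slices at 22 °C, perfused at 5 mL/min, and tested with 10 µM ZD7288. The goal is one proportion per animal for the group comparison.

Allow 90 minutes of ZD7288 for every unit. In these slices the drug can take well over an hour to abolish most of Ih. Proportions taken at 10–20 minutes reflect an unfinished block, and comparing them could hide a real difference or suggest a false one.

1. Confirm the timing in a few neurons of each sex at your normal recording depth, using drug for some and vehicle for others. From −62 mV, deliver 1.5-second steps to −132 mV at five-minute intervals, and take Ih as steady-state minus instantaneous current. The scoring window must fall where block is almost total and the vehicle current is holding steady.

2. Begin each firing experiment with 30 minutes of 5 µM NBQX and 20 µM picrotoxin. This inhibits most irregular units and leaves most regular ones for testing.

3. Use the last five minutes of that period as control, so that the effect of synaptic blockade is not credited to ZD7288.

4. Add 10 µM ZD7288 for 90 minutes without removing the blockers. Do not cut this short for cells near the surface. The source of the delay is uncertain, and a shallow position is no guarantee of fast block.

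5. Score minutes 85–90, marking a unit inhibited at 20% of control or less. As a general guide, about three in four units that survive step 2 will qualify. Leave out stimulated activity, which ZD7288 can enhance.

6. Interleave full-length vehicle recordings in both sexes, since unequal rundown could pass for a sex difference.

7. Name the outcome "proportion inhibited by ZD7288." It points toward reliance on Ih, but vehicle controls cannot exclude off-target action.

8. For each animal, divide the inhibited units by all units that resisted synaptic blockade and completed the exposure. Units lost earlier cannot be classified, so report them separately and compare the sexes using completed recordings only.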